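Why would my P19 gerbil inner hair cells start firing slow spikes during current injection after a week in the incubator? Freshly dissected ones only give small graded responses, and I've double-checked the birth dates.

My best bet is that they have slipped back towards an immature state in culture. Mature inner hair cells rely on BK and KCNQ4 currents to keep responses graded, and losing these lets calcium current drive spikes. The millimolar calcium in ordinary medium closes most resting transducer channels, removing a depolarising current that maintains maturity, so BK is usually gone by about day 5. KCNQ4 loss is less certain in explants.

General deterioration is next, particularly if cells are swollen or leaky. A recording artefact is less likely if fresh cells get identical solutions.

To separate these, compare fresh and cultured cells in voltage clamp, measuring the fast outward current about 1 ms into a step to -25 mV and the deactivating KCNQ current on stepping to -120 mV. Losing BK while gaining an inward rectifier, SK current or acetylcholine response suggests reversion. Loss alone with rising leak suggests damage, so try gentler dissection and more frequent feeding. Nifedipine at 10 µM should suppress calcium spikes.

Check transduction with 3 µM FM1-43 for 10 to 30 seconds. Remove any streptomycin or gentamicin, which block the channel, and protect tip links by avoiding calcium-free solutions and proteases. To preserve more BK, buffer the medium to an endolymph-like 40 µM free calcium with roughly 2.2 mM HEDTA, checking the free concentration. If you need fully mature cells, sample days 1, 3 and 5 and work before the change begins, or use acute tissue.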